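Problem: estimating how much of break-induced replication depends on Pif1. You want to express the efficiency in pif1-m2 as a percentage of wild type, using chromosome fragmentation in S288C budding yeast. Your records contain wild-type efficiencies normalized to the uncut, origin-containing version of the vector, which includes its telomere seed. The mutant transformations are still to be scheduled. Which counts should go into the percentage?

Every fragmentation efficiency depends on its circular control as well as on repair. Your seed-bearing circle can give no transformants in pif1-m2, making the ratio undefined, while a reduced yield would make repair look too good.

Use the seed-free URA3 plasmid pRS416 in both strains. Transform parallel aliquots with 100 ng of pRS416 or linearized vector, and divide vector transformants by pRS416 transformants. The percentage is 100 times the mutant ratio divided by the new wild-type ratio. Leave out your recorded values, because switching controls shifts wild-type efficiency too, and mixing them could exaggerate Pif1's contribution.

Is this sure to give the right number? You can rely on pRS416 to transform pif1-m2, and on the linearized vector to give measurable repair. However, that vector also carries the seed. Whether the seed lowers its yield somewhat in the mutant is unsettled, and pRS416 would not correct for that. Go ahead, and report the result as pif1-m2 efficiency relative to wild type, with both normalized to pRS416.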